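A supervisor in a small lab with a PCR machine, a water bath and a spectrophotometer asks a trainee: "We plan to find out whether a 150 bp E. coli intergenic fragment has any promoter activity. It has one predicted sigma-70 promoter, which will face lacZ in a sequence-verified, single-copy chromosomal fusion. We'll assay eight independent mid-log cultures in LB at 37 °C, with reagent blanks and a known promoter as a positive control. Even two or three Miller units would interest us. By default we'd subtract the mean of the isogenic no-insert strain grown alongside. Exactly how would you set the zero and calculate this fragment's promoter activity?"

What I measure is yellow colour from ONPG cleavage, which reflects LacZ made from any transcript, wherever it started. Reagent blanks cover spontaneous hydrolysis, and clearing the debris or correcting at 550 nm covers scattering. Sequence verification and single-copy integration remove construct errors and plasmid copy variation. Eight cultures and long incubations should resolve a few units, but replication cannot fix a biased zero.

Subtracting the no-insert strain assumes that adding 150 bp leaves background expression unchanged. Yet that background can come from upstream read-through, and the insert changes the leader of those transcripts. It could alter their stability or translation, or terminate them. Any of these could plausibly shift the result by two or three units, creating an apparent promoter or hiding a real one. The positive control cannot reveal this, and a reversed or unrelated insert would have its own effects.

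A closer zero is the same fragment at the same site with its predicted promoter disabled. I can use PCR to change the critical bases of the −10 hexamer, the second-position A and final T, checking that the sequenced result creates no new promoter. Two substitutions should leave read-through and the leader nearly unchanged. An unpredicted promoter would survive them, however, so residual activity in the mutant would remain unassigned, and a null difference would only limit the activity of the predicted promoter.

At this scale, the default carries too much risk of a baseline error as large as the signal, so I would use the −10 mutant as zero, growing eight independent cultures alongside the eight intact ones. For each I would calculate 1000 × (A420 − 1.75 × A550)/(minutes × mL of culture × OD600), using blanked readings and matched incubation times. I would report promoter activity as the intact mean minus the mutant mean, with a confidence interval incorporating both groups' variance.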